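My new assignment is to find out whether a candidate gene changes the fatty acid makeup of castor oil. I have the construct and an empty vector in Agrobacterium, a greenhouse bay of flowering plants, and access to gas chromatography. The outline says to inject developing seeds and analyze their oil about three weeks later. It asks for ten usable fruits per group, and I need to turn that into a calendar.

Each fatty acid profile comes from a seed that was wounded, expressed the gene, and stayed alive making oil until harvest. My instinct is to inject early, ahead of oil accumulation, but almost no seeds treated 20–30 days after pollination last another 20 days. At 50 days survival is better, but little synthesis remains to influence. That puts me at about 40 days, when oil is made fastest.

I must also budget for losing half or slightly more. Fruits to inject equal fruits needed divided by the product of the surviving and expressing fractions. At 40% survival, that means 25 per group even if every survivor expresses.

On day 0, I tag pollinated flowers. On day 40, I pellet bacteria grown to optical density 0.2 and restore the volume with MS containing 30 g/L sucrose and 100 µM acetosyringone. I pierce the endosperm, make a vent hole, and deliver roughly 300 µL. On day 60, I harvest, verify expression, and compare oil and abortion with same-age controls. Oil stored beforehand will dilute any effect.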